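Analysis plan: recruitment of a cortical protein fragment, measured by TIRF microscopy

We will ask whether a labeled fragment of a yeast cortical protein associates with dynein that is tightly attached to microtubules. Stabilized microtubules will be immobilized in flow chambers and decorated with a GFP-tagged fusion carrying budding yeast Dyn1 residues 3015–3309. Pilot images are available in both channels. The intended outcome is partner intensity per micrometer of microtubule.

A dim partner channel could be wrongly reported as poor binding to tightly attached dynein. The 3015–3309 fragment aligns its stalk helices in the weak 89:82 register, and it can recruit less partner even at equal microtubule coverage.

We will therefore change the construct before collecting more images. Dyn1 3097–3220 will be joined, without linkers, between 23 outgoing and 29 return residues of the seryl-tRNA synthetase (SRS) coiled coil. If the partner needs the stalk, we will use an SRS fusion of 3019–3309 (85:82), disulfide cross-linked through K3077C/A3250C, and omit reductants from the imaging buffer.

With polymerized tubulin T in excess, we will first fit fraction bound = Bmax × T/(Kd + T). The graft should have a Kd near 1 µM. The original fusion should be roughly ninefold weaker, although that estimate is imprecise.

We will then titrate both fusions at fixed partner concentration and plot partner intensity against microtubule-bound GFP. Partner alone and kinesin on SRS will serve as controls. Any preference will be checked with whole motor domain, comparing no nucleotide with ATP plus vanadate.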